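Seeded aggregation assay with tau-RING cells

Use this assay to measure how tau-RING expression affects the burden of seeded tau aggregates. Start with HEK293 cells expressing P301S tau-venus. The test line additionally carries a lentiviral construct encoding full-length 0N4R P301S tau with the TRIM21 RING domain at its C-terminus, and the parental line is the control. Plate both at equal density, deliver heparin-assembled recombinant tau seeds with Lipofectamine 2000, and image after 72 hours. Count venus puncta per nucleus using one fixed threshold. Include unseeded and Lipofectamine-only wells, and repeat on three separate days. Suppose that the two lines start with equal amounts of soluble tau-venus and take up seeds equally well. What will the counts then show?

Let's follow a seed into each line. In the parental cells, it templates soluble P301S tau-venus, and the growing fibrils become bright puncta. In the test cells, it recruits tau-RING as well. TRIM21 RING domains are activated by clustering, so packing them along a fibril should trigger ubiquitination and destruction of the assembly, while largely sparing soluble tau. With starting tau-venus and uptake equal, we are comparing what happens after entry.

We should ask whether the extra P301S tau could instead feed aggregation. It does add substrate, but each molecule incorporated also brings a ligase domain. For counts to rise, that domain would have to be largely inactive or cleaved off. RING normally sits at the N-terminus of TRIM21, but it is a compact, independently folding domain, and tau's flexible C-terminal tail lies outside the fibril core. We therefore have good reason to expect neighbouring RINGs to pair.

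We might also wonder whether unlabelled tau-RING simply dims the puncta below our fixed threshold. That would require heavy dilution of normally very bright inclusions, and such heavy incorporation is exactly what should activate degradation. Dimming could contribute at the margin, but is unlikely to dominate.

So we expect far fewer puncta per nucleus in seeded tau-RING cells than in seeded parental cells, as a rough estimate a fall of severalfold or more. Unseeded and Lipofectamine-only wells should stay near zero in both lines. The counts will show reduced aggregate burden, while attributing it specifically to ligase activity would take an inactive RING control.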